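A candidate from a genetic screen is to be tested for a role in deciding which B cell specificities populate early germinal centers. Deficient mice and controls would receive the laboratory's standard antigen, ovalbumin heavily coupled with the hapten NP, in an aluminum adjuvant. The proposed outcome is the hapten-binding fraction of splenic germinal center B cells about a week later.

**Antigen.** Heavily coupled ovalbumin leaves very few carrier-specific cells in early germinal centers, probably through an avidity advantage for hapten-specific cells. A mutation that intensifies dominance then has little room to show itself. We will substitute two lighter conjugates, with nominally nine and three NP groups per protein. The former favors the hapten while retaining a considerable carrier response, and the latter favors the carrier.

**Qualification.** Each batch will first go into a few wild-type animals. We will proceed when both specificities are well represented, reducing the coupling further if carrier binders remain scarce.

**Measurements.** Day 8 splenocytes will be stained with fluorescent NP and ovalbumin tetramers. Each mouse will contribute two frequencies, their ratio and its total germinal center size.

**Comparison.** We will compare log hapten-to-carrier ratios between genotypes separately for each conjugate, because pooling would let opposite shifts cancel.

**Decision.** If deficient mice lean toward the same specificity under both conjugates, we will enumerate naive precursors. If they lean further toward whichever specificity leads in controls, we will advance the candidate as a regulator of dominance.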